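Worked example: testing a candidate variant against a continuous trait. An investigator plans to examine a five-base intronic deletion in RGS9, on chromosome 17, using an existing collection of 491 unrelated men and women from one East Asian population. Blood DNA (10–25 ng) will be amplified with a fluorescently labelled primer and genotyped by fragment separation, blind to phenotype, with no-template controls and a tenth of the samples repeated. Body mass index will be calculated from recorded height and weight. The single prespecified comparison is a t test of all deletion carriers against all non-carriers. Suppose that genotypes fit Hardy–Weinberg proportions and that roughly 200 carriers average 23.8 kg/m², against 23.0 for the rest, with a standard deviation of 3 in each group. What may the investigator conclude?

I'll start with the size of the signal. With 200 carriers and 291 non-carriers, the standard error of the difference is 3 × √(1/200 + 1/291), or about 0.28 kg/m². A difference of 0.8 gives t of about 2.9 and a two-sided p near 0.004, for a single prespecified comparison.

What else might differ between the groups? Men and women can differ in body mass index, so I wonder about unequal sex ratios. But chromosome 17 is an autosome, so carrier status should be independent of sex. The chance difference in the proportion of men would be roughly five percentage points. Even with a generous sex difference of 2 kg/m², that contributes only about 0.1. Explaining the whole result would take a forty-point imbalance, which is implausible, and ordinary chance imbalance is already reflected in the standard error.

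Ancestry need not cancel in the same way, because subgroups can differ in both allele frequency and diet. As a rough illustration, two equal subgroups differing by twenty points in carrier frequency and by 1 kg/m² would generate a difference of about 0.2. I would therefore need pronounced hidden structure to reach 0.8, and nothing suggests that among unrelated people from one population. The Hardy–Weinberg fit is too insensitive to exclude structure, but I regard this as a modest residual limitation.

I would conclude that carrying the deletion is associated with a modestly higher body mass index in this population, by about 0.8 kg/m², with a 95% confidence interval of roughly 0.3 to 1.3. That accounts for just under 2% of the variance, and adjusting for sex should change it little. It does not establish that the deletion causes the difference or alters RGS9 function, since it may mark a linked variant, and an independent cohort would show how well the association holds.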